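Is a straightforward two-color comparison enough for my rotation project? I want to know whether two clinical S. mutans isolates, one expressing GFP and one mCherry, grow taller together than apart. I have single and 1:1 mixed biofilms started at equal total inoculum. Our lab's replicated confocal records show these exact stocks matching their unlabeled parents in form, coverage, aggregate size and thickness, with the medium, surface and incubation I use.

Most people would compare each strain's height in the mixture with its height alone, and that is right here. Building both colors of each isolate matters when constructs are untested in those isolates and conditions, because a label can change clumping without changing biomass. Your lab's imaging already shows that these strains match their parents under your conditions. Keep the pair, measure at five or more sites per sample across at least three independent experiments, inspect side views, and compare each channel with the same labeled strain grown alone.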